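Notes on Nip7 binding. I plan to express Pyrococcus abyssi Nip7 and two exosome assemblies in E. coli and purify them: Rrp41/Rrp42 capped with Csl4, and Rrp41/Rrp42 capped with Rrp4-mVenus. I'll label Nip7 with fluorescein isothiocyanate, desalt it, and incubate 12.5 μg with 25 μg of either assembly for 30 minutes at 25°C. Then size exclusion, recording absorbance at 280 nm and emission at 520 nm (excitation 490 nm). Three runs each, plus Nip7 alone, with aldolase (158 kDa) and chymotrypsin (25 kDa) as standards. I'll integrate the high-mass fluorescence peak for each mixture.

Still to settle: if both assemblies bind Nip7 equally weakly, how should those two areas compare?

I need to account for everything in the high-mass peak that emits at 520 nm when excited at 490 nm. Fluorescein on bound Nip7 does. Ordinary exosome subunits do not, and a contaminant such as flavin would have to be abundant to compete with fluorescein, which is unlikely after purification. But one assembly carries mVenus, which absorbs substantially at 490 nm and emits maximally near 528 nm. That assembly will fluoresce whether or not Nip7 binds.

Is it enough to matter? Taking roughly 340 kDa for the tagged assembly, 25 μg is about 75 pmol, carrying about 220 pmol of mVenus at three copies each. My 12.5 μg of Nip7 is roughly 650 pmol. If weak binding leaves a few percent attached through the column, I recover perhaps 10 to 30 pmol of fluorescein at one dye per protein. The two fluorophores have broadly comparable brightness at these settings, so mVenus could exceed the binding signal by roughly tenfold. Dilution on the column widens that gap, because Nip7 dissociates while the fused mVenus stays with the complex.

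My planned controls would miss this. Nip7 alone reveals labelled aggregates, and the standards only calibrate elution. Normalizing to absorbance at 280 nm would not remove it either.

So I expect the Rrp4-mVenus mixture to give a much larger high-mass area than the Csl4 mixture, even with equally weak binding, and it would look misleadingly like a preference for Rrp4. I should run each assembly without Nip7 to measure its background, but subtraction would leave a small difference between large signals. The better fix is to use Rrp4 without mVenus, or label Nip7 with a far-red dye, and compare equal molar amounts of the assemblies.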